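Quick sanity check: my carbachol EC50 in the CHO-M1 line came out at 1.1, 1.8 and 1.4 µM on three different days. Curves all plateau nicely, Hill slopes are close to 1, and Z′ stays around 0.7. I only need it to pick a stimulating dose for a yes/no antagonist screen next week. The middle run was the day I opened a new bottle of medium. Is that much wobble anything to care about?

No, that's normal variation between days. Your EC50s span only about 1.6-fold, and agreement within two- to threefold is generally considered good for a cell assay. The 1.8 µM run gives you no reason to suspect the new medium.

For the screen, use about 6 µM carbachol. With a Hill slope of 1, the EC80 is four times the EC50, and your geometric mean is 1.4 µM. That dose would have given roughly 77 to 85% of maximum on your three days, which leaves a good window without swamping competitive antagonists.

Preincubate compounds for 15 to 30 minutes, keep DMSO matched, and put carbachol alone and carbachol plus 1 µM atropine on every plate to define no inhibition and full block. Those wells also give you Z′ at the screening dose, and anything above 0.5 is fine. You're ready to go ahead next week.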